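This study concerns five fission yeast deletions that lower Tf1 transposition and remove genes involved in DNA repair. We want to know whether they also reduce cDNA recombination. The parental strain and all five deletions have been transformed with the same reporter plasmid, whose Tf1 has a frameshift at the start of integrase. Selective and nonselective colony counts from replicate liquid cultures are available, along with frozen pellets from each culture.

**Choice of reference.** A frameshift reference misleads when the host mutants being tested carry intact integrase. The protein raises recombination even without catalysis, giving those mutants an advantage that can conceal an earlier defect. That comparison requires a stable, catalytically dead integrase as its baseline.

Here every strain carries the frameshift, so none has that advantage. The parent with the same plasmid is the matched control, and we will compare directly with it. No active-site mutants or baseline adjustments are needed.

**Analysis steps.**

1. We will correct colony counts for dilution and plated volume, then divide recombinants by viable cells for each culture.

2. We will divide each deletion's mean frequency by the parental mean from the same experiment. A ratio of one represents unchanged recombination.

3. We will report each ratio with a confidence interval, treating independent cultures as replicates and allowing for the five comparisons. An interval wholly below one will count as a reduction. A narrow interval around one will indicate little or no effect, while a wide one will call for more cultures.

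4. We will quantify Gag in the pellets against a loading control. Strains reduced twofold or more will be reported separately, because poor expression could explain their low recombination.

5. We will measure mature cDNA by DNA blot, which is possible because Tf1 makes cDNA without integrase. Low cDNA with normal Gag will suggest impaired cDNA synthesis or stability. Normal cDNA with few recombinants will suggest impaired nuclear delivery or recombination itself, which the blot cannot distinguish.

**Interpretation.** A deletion matching the parent will be reported as having no detectable effect on cDNA recombination in the absence of integrase. One falling below it will be reported as reducing that recombination. Neither outcome alone will be taken to explain why the intact element transposes poorly.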